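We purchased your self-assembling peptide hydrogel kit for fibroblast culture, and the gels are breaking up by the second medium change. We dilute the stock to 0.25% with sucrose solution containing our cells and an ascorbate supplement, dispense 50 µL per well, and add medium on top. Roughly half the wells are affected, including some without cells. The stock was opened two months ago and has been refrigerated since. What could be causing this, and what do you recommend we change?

The likeliest cause is that a 0.25% gel is too soft to withstand medium changes. We recommend increasing the final peptide concentration to 0.5% and handling the wells more gently. Since cell-free wells also fail, fibroblast contraction or degradation is unlikely to be the main problem.

Add medium slowly down the wall and allow 30 to 60 minutes at 37 °C for setting, keeping any early exchanges your protocol specifies for neutralising the gel. At each change, remove only half to two thirds of the medium with a hand pipette, keeping the tip clear of the gel. Avoid vacuum aspiration, which easily tears these nearly invisible gels.

The next possibility is premature gelation during mixing. Salts from the ascorbate supplement or residual medium can start assembly, and pipetting then breaks the forming network. Wash the cells in salt-free 10% sucrose and move the ascorbate to the overlying medium. Combine equal volumes of double-strength cell suspension and 1% peptide in small batches, then dispense and overlay promptly, since these stocks are often acidic. Failures concentrated in the last wells dispensed would point to this cause.

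Uneven stock could also leave some wells short of peptide. Two months of refrigeration is usually acceptable within the expiry date, but the stock can thicken. Vortex or bath sonicate it as the instructions allow, and spin out bubbles before use.

To separate these causes, run a cell-free plate at 0.25% and 0.5%, each with and without ascorbate in the mix, using six wells per condition and three gentle medium changes. Survival only at 0.5% points to gel strength, survival only without ascorbate implicates the supplement, and survival throughout suggests handling or stock mixing. If your experiment needs the softer gel, cast it in culture inserts so you can feed from outside. If even 0.5% without ascorbate breaks up, try an unopened vial and send us the lot number so we can investigate.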